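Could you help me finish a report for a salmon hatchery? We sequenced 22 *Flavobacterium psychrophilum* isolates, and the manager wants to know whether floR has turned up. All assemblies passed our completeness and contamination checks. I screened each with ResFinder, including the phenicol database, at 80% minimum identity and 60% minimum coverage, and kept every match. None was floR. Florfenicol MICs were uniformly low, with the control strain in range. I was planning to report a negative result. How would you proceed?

Report floR as not detected, using the analysis you already have.

A negative floR screen in this species needs a second look when it comes from the default output of CARD's RGI. That program applies a bitscore cutoff for each gene, and a complete variant with only a few substitutions can miss it, be classed as Loose and never appear. Your search used ResFinder with explicit identity and coverage limits, so that cutoff played no part. A nearly identical, full-length floR would have cleared your settings comfortably, and you kept imperfect matches. You have no reason to repeat the screen.

I would finish the job as follows.

1. Record the ResFinder version, the database version and both thresholds. Archive the output with the assemblies so that next season's screen can be compared with this one.
2. Make a table with one row per isolate, giving its sampling date, source tank, assembly quality, floR result and florfenicol MIC.
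3. Describe the susceptibility test, including medium, temperature, incubation time and control strain. If you classify isolates as wild type, name the interpretive criteria you used.
4. State the finding plainly: "floR was not detected in any of the 22 assemblies at a minimum of 80% nucleotide identity and 60% coverage." Add that the low MICs agree with this result.
5. Explain its scope. The finding concerns the isolates you sampled, and it does not establish that every bacterium in the hatchery lacks the gene. It also says nothing about resistance to other drugs through point mutations, such as quinolone resistance involving gyrA.
6. Send the report, and advise the manager to continue routine susceptibility testing during future outbreaks, since florfenicol resistance can occur without floR.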